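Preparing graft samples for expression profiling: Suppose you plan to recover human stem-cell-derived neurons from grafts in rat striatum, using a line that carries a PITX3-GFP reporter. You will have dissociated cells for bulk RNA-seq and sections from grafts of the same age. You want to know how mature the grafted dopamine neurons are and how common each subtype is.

The usual approach is to pool everything green, but PITX3 expression does not establish dopamine identity. Such grafts are known to contain PITX3-positive, TH-low cells. In adult Pitx3-eGFP mouse midbrain, cells low in dopamine transporter (DAT, or SLC6A3) can exceed half of those sequenced after papain digestion and sorting, against an estimated tenth in tissue. About half of those sorted DAT-low cells lack dopamine markers. These fractions cannot serve as corrections for grafts, so check your own material.

Stain a sorted aliquot and matched sections identically for TH and SLC6A3 mRNA. Score every cell containing GFP protein, including double negatives.

- If TH-negative cells are rare after sorting, pool and state the purity.
- If they are common, try adding a DAT-driven red reporter. This unproven sort needs its own purity check and excludes DAT-low dopamine neurons. Alternatively, sequence single cells and combine only TH-expressing clusters.
- If the DAT-low share is much higher after sorting, isolation is implicated, although fragility, dissection, gating or transcript loss could each be responsible.

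In every case, take subtype frequencies from the graft sections.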